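When you count something, how do you know that each thing you counted was one? Candida yeast lacking the wall-cutting enzyme Cht3 stay attached after dividing in rich broth. A cytometer logs each clump as a cell, so it reports too few cells, each of them too bright.

Purified gene delivery vectors do something similar in plain buffer, probably sticking by their surface sugars. Light scattering then reports a particle several times wider than any one of them. In both cases a group passes for an individual, so the unit looks large and the units look few.

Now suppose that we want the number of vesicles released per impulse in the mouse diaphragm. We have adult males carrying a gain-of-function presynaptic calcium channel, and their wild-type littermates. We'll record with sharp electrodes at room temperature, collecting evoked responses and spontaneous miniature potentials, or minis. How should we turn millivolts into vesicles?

We need a unit, and the handy one, the mini, is an event whose contents we can't see. Like the clump or the scattering particle, it could hold several. If overactive terminals release vesicles together, our divisor will be too large, and we could miss a real rise in release.

In mice, that's a suspicion. In flies with such channels, minis are inflated, probably for this reason. You might hope to break them up, as serum disperses the vector, but they stay enlarged even after tetrodotoxin or calcium removal abolishes the giant ones.

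So look for single vesicles among evoked responses. Keep the stimulus well above threshold, and lower calcium separately for each genotype until about 80% of stimuli release nothing. Roughly nine successes in ten should then be single vesicles. Collect about 100, and take the first amplitude peak above the failures as quantal size. If the minis match it, use them. Otherwise, divide the working-calcium response, corrected for nonlinear summation, by that peak.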